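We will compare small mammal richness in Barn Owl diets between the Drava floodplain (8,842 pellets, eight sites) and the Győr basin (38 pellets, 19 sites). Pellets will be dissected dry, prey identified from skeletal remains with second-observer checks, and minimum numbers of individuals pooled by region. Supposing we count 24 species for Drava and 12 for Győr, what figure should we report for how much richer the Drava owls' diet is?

We will report no figure for how much richer the Drava diet is from these totals. The counts of 24 and 12 will be given as observed species, with their sample sizes, and will not be read as a twofold difference.

Drava has about 230 times as many pellets. At roughly two to three prey per pellet, we will have around 20,000 individuals from Drava and only about 100 from Győr. A species making up 0.5% of the diet would appear about 100 times at Drava but be missed about 60% of the time at Győr. Barn Owl diets are dominated by a few voles, mice and shrews, with a long tail of rare prey, so identical diets could readily yield 24 and 12 species. Second-observer checks cannot recover species that were never collected.

We will instead rarefy Drava to the number of individuals identified at Győr, and also compare at equal sample coverage, with 95% intervals. Because prey cluster within pellets and sites, and Győr's 19 sites may span more habitats than Drava's eight, we will check this by resampling with matched numbers of sites and pellets.

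If Drava remains clearly richer, we will report that standardised difference and the sample size it applies to. If the interval for the difference includes zero, we will report no detectable difference, noting that comparing total richness would require many more Győr pellets.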